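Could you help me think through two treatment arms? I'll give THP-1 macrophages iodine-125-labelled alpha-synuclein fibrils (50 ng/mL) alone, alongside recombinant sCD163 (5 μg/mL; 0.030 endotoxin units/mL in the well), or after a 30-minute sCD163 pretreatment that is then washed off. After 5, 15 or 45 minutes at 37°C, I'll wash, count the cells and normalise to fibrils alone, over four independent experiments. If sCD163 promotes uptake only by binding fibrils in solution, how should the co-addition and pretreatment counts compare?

Your fibrils amount to roughly 3.5 nM in monomer units, and far less as particles, against roughly 40 nM sCD163. The sCD163 therefore won't run out. With a plausible association rate of 10⁵ to 10⁶ per molar per second, binding takes roughly half a minute to four minutes, so only the earliest point might lag.

Carryover could blur the arms, but even 1% remaining after washing gives about 0.4 nM, which would need very tight binding to reproduce co-addition. Endotoxin, at roughly 3 pg/mL, is unlikely to change uptake appreciably this quickly.

The radioactivity includes surface-bound fibrils and loses label once degradation releases it. Fibril breakdown should be limited over 45 minutes, though, so it might trim the last point without reversing the comparison.

If sCD163 acts only by binding fibrils in solution, co-addition should give normalised counts above 1, probably clearest at 15 and 45 minutes, while pretreatment should stay near 1 throughout. Read those values as cell-associated fibrils, covering both binding and internalisation. A substantial rise after pretreatment would point to sCD163 retained on the cells or an effect on the macrophages themselves.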